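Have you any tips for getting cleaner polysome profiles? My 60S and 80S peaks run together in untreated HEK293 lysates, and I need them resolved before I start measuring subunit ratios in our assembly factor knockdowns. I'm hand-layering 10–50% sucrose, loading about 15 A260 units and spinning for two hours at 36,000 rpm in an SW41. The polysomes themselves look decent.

Load less and spin further through a shallower gradient. At 15 A260 units, a large 80S peak can swallow the 60S, and two hours in 10–50% leaves both near the top. I'd load 3 to 5 units in 200 to 300 µl on 10–30% sucrose and spin for about 3.5 hours at 36,000 rpm and 4 °C. Heavy polysomes will pellet, so use 10–45% for about three hours when you want to see more of them, including any halfmers.

If the peaks are still broad, these should help:

- Make smoother gradients with a gradient maker, or let five hand-poured layers diffuse overnight at 4 °C.
- Keep the 80S small by harvesting at 60 to 70% confluence, a few hours after feeding, with 100 µg/ml cycloheximide.
- Brake gently and fractionate at about 0.5 to 0.75 ml/min to limit mixing.

For the ratios themselves, I'd also run fully dissociated samples, since free subunit peaks shift with translation as well as assembly. Add 30 mM EDTA to an aliquot and spin for about 4.5 hours on a magnesium-free 10–30% gradient containing 10 mM EDTA. That removes the 80S altogether. Subtract a blank gradient before integrating, and expect a large to small subunit area ratio of roughly 2 to 2.7 in controls.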